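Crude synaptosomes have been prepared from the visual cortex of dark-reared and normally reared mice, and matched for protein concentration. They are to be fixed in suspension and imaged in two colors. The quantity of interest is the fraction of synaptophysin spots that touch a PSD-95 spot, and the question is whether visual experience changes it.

Let p be the fraction of terminals with a true partner, and q the probability that a lone terminal gains a false one. The observed fraction is then p + (1 − p)q. Recovering p requires a small q, which has three sources.

The first is fixation. Formaldehyde clumps suspended particles despite cold, short exposure and glycine, probably because quenching is incomplete. We therefore need a reagent that can be inactivated irreversibly. Apply 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, in PBS for 10 minutes, followed by 50 mM glycine, pH 7.0, for 30 minutes at 4°C. The reduction in q is unmeasured, so verify that sizes match those of unfixed material.

The second is spontaneous aggregation, which grows with pelleting and waiting. Minimize both, and capture by charge: at about −15 mV, synaptosomes bind positive polylysine glass during an hour's incubation without spinning or crosslinking. To detect remaining aggregates, mix separately dyed aliquots before processing. Double positives give a lower bound, since same-color aggregates go unnoticed.

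The third is chance proximity, so dilute until pairing no longer depends on loading.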